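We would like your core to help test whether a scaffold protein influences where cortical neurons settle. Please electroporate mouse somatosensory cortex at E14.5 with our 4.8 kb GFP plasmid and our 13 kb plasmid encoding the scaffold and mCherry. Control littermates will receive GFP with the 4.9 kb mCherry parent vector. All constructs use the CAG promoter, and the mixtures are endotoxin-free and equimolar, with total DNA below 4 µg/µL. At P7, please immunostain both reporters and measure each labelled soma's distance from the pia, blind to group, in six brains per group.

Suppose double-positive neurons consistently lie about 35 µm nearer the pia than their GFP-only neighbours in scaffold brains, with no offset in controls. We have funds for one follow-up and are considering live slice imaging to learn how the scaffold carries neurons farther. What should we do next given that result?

A consistent 35 µm offset, measured blind between neighbouring cells, is unlikely to come from observer bias or from differences in cortical thickness and section angle. Immunostaining reduces the chance of missing weak reporters, and the shared promoter and endotoxin-free DNA remove other easy explanations. The offset is probably real. Attributing it to the scaffold, however, requires that double-positive and GFP-only neurons would otherwise have settled at the same depth.

The controls establish this for plasmids of 4.8 and 4.9 kb, which should enter cells and persist about equally well. The scaffold plasmid is 13 kb. Large plasmids generally enter less efficiently, and equal molarity in the ventricle does not ensure equal copy numbers in the nucleus. In scaffold brains alone, red fluorescence may therefore select a particular subset of progenitors and their descendants.

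That matters because cortical depth follows birthdate, with later neurons settling nearer the pia. Simple dilution of a scarce plasmid would favour early-born, deeper red cells, which is opposite to the result and counts somewhat for a scaffold effect. But entry of a large plasmid may also depend on cell-cycle stage or progenitor type, and the direction of that bias is hard to predict. If it favours cells whose offspring are born slightly later, a shift of two or three cell diameters could follow without the protein doing anything. It would recur in every scaffold brain and be absent from every control.

Live imaging would compare the same selected populations, so even a difference in migration could reflect their age. A long plasmid that makes no scaffold would separate the explanations, since a delivery bias should persist with it and a protein effect should vanish.

The scaffold may well be responsible, but these data cannot establish that. The one follow-up should repeat the electroporation, comparing the scaffold construct in littermates with an otherwise identical 13 kb version that expresses mCherry but cannot produce scaffold. Imaging should wait until the offset is shown to need the protein.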